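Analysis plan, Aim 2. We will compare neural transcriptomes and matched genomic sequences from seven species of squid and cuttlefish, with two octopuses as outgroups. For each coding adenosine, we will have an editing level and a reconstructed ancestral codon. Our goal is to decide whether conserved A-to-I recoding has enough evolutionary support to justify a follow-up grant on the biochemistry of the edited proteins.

Edits that restore ancestral residues will be retained. Past tolerance of G does not establish compensation, so excluding them could understate our case.

Because laboratories disagree on whether ancient recoding sites become G more slowly than synonymous edited sites, we will first compare them, changing species sampling and the ancestral editing criterion separately.

For each ancestor-to-descendant path, ancestral editing will require two edited species off that path, at least one descended from that ancestor. We will count nonsynonymous and synonymous sites edited above 10% (N, S) and below 5% (Nw, Sw). Without useful editability, at most NA = S × Nw/Sw prefer A, assuming weak sites prefer A and stronger unwanted editing is purged no less efficiently.

Expected substitutions equal NA × RN + (N − NA) × RS, using nonsynonymous and synonymous A-to-G rates at similarly conserved unedited adenosines in edited genes. We will simulate this with sampling error, using backgrounds within and beyond 200 bases.

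Given a persistent shortfall, we could write "editability is probably useful at some sites," but not "these sites are adaptive." We will base the grant on this evidence only if the shortfall survives alternative trees, cutoffs and every check above.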